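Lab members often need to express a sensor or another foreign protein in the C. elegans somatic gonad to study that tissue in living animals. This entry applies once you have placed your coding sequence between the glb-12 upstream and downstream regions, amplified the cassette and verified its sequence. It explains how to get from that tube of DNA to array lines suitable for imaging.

1. Amplify and purify short genomic fragments covering glb-12 intron 1, introns 2–3 and intron 4. The flanks alone fail in the somatic gonad, even with synthetic introns.
2. Inject each at 2–6 ng/µL with a marker and your cassette (50 ng/µL for sensors, 25 ng/µL for enzymes or rescues). Native introns work as separate fragments, which saves recloning.
3. Check somatic gonad fluorescence in ten or more animals from several lines against genomic-reporter and no-fragment controls, because arrays are mosaic and the benefit remains unmeasured.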